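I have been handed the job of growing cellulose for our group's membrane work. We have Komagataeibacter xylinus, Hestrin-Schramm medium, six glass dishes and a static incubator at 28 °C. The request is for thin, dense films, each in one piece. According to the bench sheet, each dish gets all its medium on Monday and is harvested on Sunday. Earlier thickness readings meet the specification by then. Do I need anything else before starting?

All the medium goes in before any pellicle exists, which settles the setup. If I were feeding from above to build thickness, even 1 mm a day could sink the floating film and start a pile of loose sheets. I would then fix mesh with roughly 1 mm openings at the starting liquid level for the cellulose to grow into. Here nothing gets poured over the film, so there is no feed to submerge it. I will inoculate the dishes as usual, without mesh, leave them still, and lift, wash and dry the films on Sunday.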